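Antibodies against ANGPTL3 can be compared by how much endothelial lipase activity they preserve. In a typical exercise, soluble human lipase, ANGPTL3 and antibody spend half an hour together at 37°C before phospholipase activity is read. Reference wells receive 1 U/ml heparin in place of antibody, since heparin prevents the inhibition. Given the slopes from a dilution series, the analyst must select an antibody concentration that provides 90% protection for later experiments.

Do not let the heparin wells define full protection. Although heparin blocks ANGPTL3, it can also hasten the lipase's spontaneous decay, leaving only about 60% of the untreated activity at half an hour. That low reference would make an inadequate antibody dose look sufficient.

Calculate protection as (antibody well − ANGPTL3 control) / (lipase alone − ANGPTL3 control), using equally incubated, heparin-free wells. Judge the heparin reference separately, against lipase incubated just as long with heparin only. Evidence for the destabilization is limited, so compare your two ANGPTL3-free controls to confirm it.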